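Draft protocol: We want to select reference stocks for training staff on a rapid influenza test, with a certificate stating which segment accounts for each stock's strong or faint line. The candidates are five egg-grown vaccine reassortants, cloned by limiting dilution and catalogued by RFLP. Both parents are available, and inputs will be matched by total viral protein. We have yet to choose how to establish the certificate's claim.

Comments: The easy route is to match line strength against the catalogue, but that treats a few markers as a description of everything in the tube. Spot checks say nothing about the positions between them, and can overlook a second population.

Here, a stock listed with the faint parent's segment might also contain the strong parent's version, giving a darker line than its label warrants. A substitution could shift the line either way. Your certificate might then name the wrong cause.

Dilution-cloned, RFLP-typed reassortants can carry both versions of a segment in amounts visible by Sanger sequencing, probably because the culture began with several particles. They also often differ from their parents in amino acid sequence. I suggest this procedure.

1. Sequence all eight segments of each candidate lot and of the parents you hold.
2. Read the traces at the distinguishing positions. Two alleles at several sites in one segment indicate a mixture, even if the other seven are clean.
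3. Record every departure from the parental sequences.
4. Plaque-purify again, then genotype several subclones and run each on the rapid test.
5. Certify the segment only when line strength tracks it across verified, independently derived clones.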